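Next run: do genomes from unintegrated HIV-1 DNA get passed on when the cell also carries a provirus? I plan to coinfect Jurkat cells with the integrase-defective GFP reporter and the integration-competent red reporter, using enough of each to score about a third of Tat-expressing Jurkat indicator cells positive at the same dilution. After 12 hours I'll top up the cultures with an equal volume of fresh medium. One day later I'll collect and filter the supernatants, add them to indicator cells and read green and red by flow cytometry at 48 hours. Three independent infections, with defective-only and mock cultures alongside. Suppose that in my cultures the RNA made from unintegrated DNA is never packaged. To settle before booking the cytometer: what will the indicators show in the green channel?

The indicators will very likely show green cells anyway, from leftover inoculum.

Could enough input virus last that long? Topping up removes nothing and only halves its concentration, and virions pass through the filter. Harvest is just 36 hours after infection. Starting from a dose that scores a third of indicators, and assuming an infectious half-life of roughly 6–24 hours, I estimate a few tenths of a percent to several percent green, less with adsorption or further dilution. That is readable above mock, and the indicators' Tat will help the unintegrated reporter express.

Defective-only supernatants should therefore also give green cells, while mock stays negative. That control exposes the carryover, but subtracting it is unsafe because coinfection may alter virus uptake and cell survival.

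Before booking, change the protocol. Wash the cells thoroughly at 12 hours, treat briefly with protease to strip bound virus, and resuspend in fresh medium. Assay the last wash, and add a coinfection with a reverse transcriptase inhibitor, diluted out before readout, to measure residual input.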